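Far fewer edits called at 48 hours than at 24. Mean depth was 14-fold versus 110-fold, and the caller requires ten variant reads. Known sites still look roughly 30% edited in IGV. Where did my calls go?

Your calls almost certainly fell below the ten-read cutoff. At 30% editing, 110-fold depth gives about 33 variant reads, while 14-fold gives about four. A site at that depth needs over 70% editing to pass.

Resequence the 48 hour library to around 100-fold, or remake it if duplication is high. Check the mapping rate first, in case the reads were lost to contamination or adapters.

Meanwhile, downsample the 24 hour data to 14-fold and rerun the caller, which should produce a similar collapse. For a provisional comparison, pool edited and total reads across the same known sites at each time point. Lowering the cutoff genome-wide would let in false calls.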